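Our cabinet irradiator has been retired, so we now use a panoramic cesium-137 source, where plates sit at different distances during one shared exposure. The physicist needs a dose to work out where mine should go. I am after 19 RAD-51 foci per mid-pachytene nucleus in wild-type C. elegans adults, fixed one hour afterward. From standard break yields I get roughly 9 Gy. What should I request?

Request the 20 Gy position, from (19 − 5) / 0.7. Here 5 is the baseline and 0.7 is the foci added per Gy, only a third of what break arithmetic promises. Actual counts run around 12 for 10 Gy and 25 for 30 Gy.

This may not transfer to your facility, as experience elsewhere varies. Place additional plates at 10, 30 and 45 Gy, keep one unexposed, and let your counts determine the final dose. Skip positions receiving 60 Gy or more, where foci become redistributed along the chromosomes.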